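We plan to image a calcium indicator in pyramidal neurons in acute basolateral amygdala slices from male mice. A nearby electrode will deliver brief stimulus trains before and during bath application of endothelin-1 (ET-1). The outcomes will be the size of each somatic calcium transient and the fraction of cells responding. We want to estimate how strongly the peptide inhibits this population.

The primary analysis will compare 200 pM ET-1 with time-matched vehicle, with each cell normalized to its baseline. Under whole-cell recording, these neurons fire less at 200 pM and lose evoked spikes entirely at 1 nM, so a nanomolar series could miss the graded response. Less firm evidence links 1 nM and above to vessel constriction and unstable recordings. Because movement out of focus can also erase a transient, we will check our starting dose for drift and measurable responses.

A few fresh slices will receive 200 pM and then 1 nM while we track focal position and a nearby vessel's diameter. In each, one patched cell will report spikes, resting potential, input resistance and series resistance. We will try to restore lost spikes with stronger current or washout, although failed washout alone will not indicate injury, since ET-1 binds tightly.

Whether nanomolar silence reflects neuronal signaling or disturbed tissue is unsettled, and vehicle cannot distinguish them. We will score it as inhibition only where the field stays still, the patched cell stays healthy and its spikes can be recovered.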